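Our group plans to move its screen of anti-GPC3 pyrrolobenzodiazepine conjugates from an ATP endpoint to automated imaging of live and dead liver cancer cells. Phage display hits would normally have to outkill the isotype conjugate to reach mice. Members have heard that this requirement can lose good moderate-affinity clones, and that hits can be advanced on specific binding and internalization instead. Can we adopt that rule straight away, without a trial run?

Keep a moderate binder now, but check before rewriting the rule. Such a conjugate can match isotype in culture and still control xenografts best at low doses, and a camera records the same killing as an ATP assay. Selection on binding and uptake is the first alternative worth trying, though it may not pick out winners.

1. Choose one failed hit that binds specifically and internalizes, since it has a route for targeted delivery.
2. Compare it with the leading killer and isotype in one xenograft model. Match loading and molar dose so that drug amounts are equal.
3. Give about 2.7 and 0.9 mg/kg, going lower after a tie, because ample dosing erases the difference.
4. Measure for six to seven weeks, as tumors may rebound only after a month.
5. Score tolerability separately, since the most active conjugate may be too toxic.
6. Look at the dose where the leader gives incomplete control. If the failed hit beats isotype and equals or outlasts the leader there, retire the killing requirement and try binding and uptake as unranked pass-or-fail criteria.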